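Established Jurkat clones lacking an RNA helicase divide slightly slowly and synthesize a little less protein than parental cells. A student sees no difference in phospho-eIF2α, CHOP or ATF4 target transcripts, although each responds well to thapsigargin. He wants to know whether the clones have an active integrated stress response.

**1. Has he excluded activation?**

No. A weak, chronic response can leave all three markers flat. Thapsigargin tests only whether he can see a large one.

**2. What should he measure?**

He should measure ATF4 translation by flow cytometry, dividing red fluorescence controlled by ATF4's upstream open reading frames by GFP from a separate, identical promoter.

**3. What would be convincing?**

The median ratio should exceed the parental value across clones and days, beyond any effect of declining GFP. It should fall back both with the inhibitor ISRIB and when the helicase is restored.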